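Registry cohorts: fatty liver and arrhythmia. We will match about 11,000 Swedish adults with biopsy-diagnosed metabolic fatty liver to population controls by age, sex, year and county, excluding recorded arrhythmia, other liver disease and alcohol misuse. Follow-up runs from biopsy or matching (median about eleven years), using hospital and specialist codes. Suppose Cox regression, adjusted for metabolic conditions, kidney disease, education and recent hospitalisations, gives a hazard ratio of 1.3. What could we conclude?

We could conclude that adults with biopsy-diagnosed fatty liver have about a 30% higher rate of newly diagnosed arrhythmia than comparable people in the general population, beyond what the measured risk factors explain. With a cohort this large, the estimate should be fairly precise.

Might unrecognised heart disease have prompted some biopsies, so that existing arrhythmias were counted as new? It could in a few patients, but consider the numbers needed. If roughly one control in ten develops an arrhythmia during follow-up, a ratio of 1.3 means two or three extra cases per hundred patients, or around 300 overall. Those people would need heart disease advanced enough to disturb the liver, with an arrhythmia that escaped recording throughout the work-up, and a biopsy read as fatty liver when cardiac congestion looks quite different. That is unlikely on such a scale. Such cases would also tend to surface within months, whereas most events over a median of eleven years will come much later. Excluding recorded arrhythmia and adjusting for recent hospitalisations narrow the opening further, so reverse causation is an unlikely explanation for the excess.

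We would report a modest, independent association, with its confidence interval and the absolute rates. It applies to patients selected for biopsy and to arrhythmias reaching hospital or specialist care. It marks these patients as a higher-risk group, without establishing that liver fat itself causes the arrhythmias.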